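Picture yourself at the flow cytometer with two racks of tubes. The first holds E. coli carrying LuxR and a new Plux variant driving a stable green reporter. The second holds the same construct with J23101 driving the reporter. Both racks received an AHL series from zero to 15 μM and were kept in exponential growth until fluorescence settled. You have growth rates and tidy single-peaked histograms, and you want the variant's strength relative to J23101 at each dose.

It is tempting to divide each tube by its partner in the other rack. But that assumes a constitutive promoter ignores the treatment, and LuxR with AHL can turn J23101 down. Suppose the reference loses half its activity. Your variant now looks twice as strong, and counting more cells will never fix it. The effect is specific to certain promoters, so it does not cancel.

Instead, take your denominator from the reference that received only solvent. For a stable reporter at steady state, the synthesis rate S is proportional to mean fluorescence per cell, minus autofluorescence, multiplied by growth rate. Calculate S for the variant at each dose and divide by that one reference value. Those are your Relative Promoter Units.

The rest of the second rack is a diagnostic, giving the repressed fraction as 1 − S(dosed)/S(undosed). We have little evidence on how widely this repression occurs, and no mechanism, so check your own cells even if they grow well. Specific repression should vanish without LuxR and leave a similarly treated PlacIQ reporter steady.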